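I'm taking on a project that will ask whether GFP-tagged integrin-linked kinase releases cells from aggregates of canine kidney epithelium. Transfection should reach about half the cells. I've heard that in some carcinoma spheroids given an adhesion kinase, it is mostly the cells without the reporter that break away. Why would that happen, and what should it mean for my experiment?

The likeliest explanation is that expressing cells influence the cells around them. It isn't settled, though. A cell scored as negative might be responding to its own faint or earlier expression, or to overexpression stress.

The pattern itself is established for transient GFP-FAK in the human lines SCC38 and SCC42B in vitro. Those spheroids shed mainly negative cells, while mock-transfected ones don't shed, so an internal comparison makes a construct that promotes detachment appear to block it. My species and kinase are different, which makes this something to check. Fortunately, all the explanations call for the same baseline.

First, and most important, I'll raise separate aggregates transfected with GFP alone, at the same size and efficiency, every time I transfect.

Second, I'll log each cell's GFP status and whether it lies inside, on the rim or free of the aggregate.

Third, I'll divide free cells by counted cells for the total population, the positives and the negatives.

Fourth, I'll subtract each control fraction from its test counterpart within each independent transfection. A ratio would break down if the controls released nothing.

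Fifth, I'll repeat those comparisons for E-cadherin at junctions, matching positions and leaving the microscope settings untouched.

Sixth, I'll score vimentin and N-cadherin, since retained E-cadherin doesn't exclude a partial mesenchymal transition. I'll follow strand formation through falling circularity, calculated as 4π × area/perimeter².

Negative cells that match those in the GFP-only culture would be an acceptable internal control for that readout. Should they differ, I can test the neighbor explanation by mixing dye-labeled cells that have never been transfected with each kind of transfectant. I'll claim it only if the labeled cells change beside kinase transfectants and stay unchanged beside GFP-only ones.

I'll start with the paired cultures, and judge the kinase by its effect on the total population before assigning that effect to either class of cell.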